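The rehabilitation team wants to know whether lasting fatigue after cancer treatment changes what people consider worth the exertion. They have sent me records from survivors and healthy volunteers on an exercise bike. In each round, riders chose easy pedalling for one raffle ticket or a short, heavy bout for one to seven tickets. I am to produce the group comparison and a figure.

Riders who always take the heavy bout raise their group's average wherever the others would sometimes decline. If their share is p and everyone else's rate is f, I will observe p + (1 − p)f. In depression or schizophrenia, that share can approach triple the control figure, creating apparent enthusiasm for poor offers and burying the remaining patients' reluctance at good ones. It isn't a consistent finding, and I don't know whether it extends to fatigue, so our own counts must decide.

My figure should therefore begin with individual curves. I'll identify always-heavy and always-easy riders and compare each type's frequency across groups by Fisher's exact test. Since normal random effects may not capture them, I'll run the same mixed logistic model with and without them, choosing the primary version first. Both get contrasts and intervals for every ticket level and for highest minus lowest.

Removing more always-heavy survivors would lower their mean by arithmetic alone, so I'll present the counts beside any deficit among flexible riders. I also won't read constant heavy pedalling as strong motivation.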